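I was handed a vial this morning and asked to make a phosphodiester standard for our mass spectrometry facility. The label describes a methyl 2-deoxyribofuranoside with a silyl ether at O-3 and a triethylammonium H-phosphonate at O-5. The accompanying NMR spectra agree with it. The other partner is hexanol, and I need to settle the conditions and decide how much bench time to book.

A silylated deoxypentose makes me pause over the solvent. If its H-phosphonate were anomeric, pyridine could push out the activated group and leave me with an N-glycosyl pyridinium salt. I would then couple and oxidise in 2,6-lutidine and set aside a day for the coupling.

But C-1 here is a methyl glycoside, and the phosphorus is out on O-5. There is no anomeric phosphorus group to lose, so I will use pyridine as I normally do.

I will dry the salt from anhydrous pyridine, redissolve it, and add two equivalents of hexanol followed by three of pivaloyl chloride. Coupling should take around ten minutes, which I can confirm by TLC. Next come two equivalents of iodine in pyridine containing 2% water, for twenty minutes. After a thiosulfate quench, I will extract with chloroform, wash with triethylammonium bicarbonate and run a column with triethylamine in the eluent. Loss of the large P–H coupling will tell me that oxidation is complete. One afternoon should be enough.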